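## Clathrin blockade can deplete mutant Kit

When you block clathrin-mediated endocytosis to hold a receptor at the cell surface, you usually expect its total amount to stay steady or rise. With constitutively active Kit in mast cell lines, the mature receptor band can weaken instead. The evidence is unquantified blots and images, and results differ between labs, so check this in your own cells.

In mouse RCM mast cells, mature Kit(D814Y) falls within 3 h of adding 50 µM Pitstop 2 or 0.45 M sucrose. AP2α knockdown also lowers it. Mutant Kit falls in human HMC-1 and rat RBL-2H3 cells too, though the evidence there rests on sucrose, which adds osmotic stress. Whether this extends to ligand-stimulated wild-type Kit, primary mast cells or gastrointestinal stromal tumours isn't established, so don't assume they are spared.

The likely explanation is that Kit is diverted into a second route, sensitive to the lipid raft disruptor filipin, and degraded faster. Consistent with this, Kit becomes ubiquitinated in sucrose-treated RCM cells.

## Holding Kit at the surface

Where clathrin blockade depletes Kit, combine 50 µM Pitstop 2 with 1 µg/mL filipin for 3 h. In RCM cells, judging by unquantified images, the pair leaves Kit at the plasma membrane. Filipin alone changes neither its amount nor its location. It isn't established how much receptor the pair preserves, how it affects viability and signalling, or whether it works in other lines.

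If you don't need Kit to remain active, use the kinase inhibitor PKC412 at 1 µM. It increases surface Kit after 24 h in RCM, 4 h in HMC-1 and 12 h in RBL-2H3 cells. It also inhibits Kit signalling, so it cannot tell you what active Kit does at the surface.

## Deciding whether you need filipin

Treat your cells for 3 h with vehicle, Pitstop 2 alone, filipin alone and both drugs. Measure surface Kit and viability, and quantify the mature Kit band against vehicle before interpreting signalling. Otherwise, you could mistake receptor loss for an effect of receptor location. Normalise to total protein or the PI3K subunit p85, which stays steady, and not to transferrin receptor, which can fall along with Kit.

Look for a condition that holds Kit at the surface while preserving mature receptor and viability. If Pitstop 2 alone does this, the usual single block is right and you can omit filipin. If only the pair does, use both. If neither does, change methods.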